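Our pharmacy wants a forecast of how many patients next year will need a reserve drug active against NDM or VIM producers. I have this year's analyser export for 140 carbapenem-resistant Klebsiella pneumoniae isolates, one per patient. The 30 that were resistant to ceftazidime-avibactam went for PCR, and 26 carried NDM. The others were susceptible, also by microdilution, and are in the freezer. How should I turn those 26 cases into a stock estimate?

Each MIC in your export comes from growth in broth that may be low in zinc. NDM and VIM depend on that metal, so some active producers appear susceptible by both methods, and your workflow would never send them for PCR. Your 26 is therefore a minimum.

Screen the remaining 110 for NDM, VIM and IMP. Do not borrow a correction factor, since anywhere from none to about a quarter of carriers may look susceptible. Check new positives for EDTA-inhibited carbapenemase activity, because some genes are broken. Then forecast from all active producers.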